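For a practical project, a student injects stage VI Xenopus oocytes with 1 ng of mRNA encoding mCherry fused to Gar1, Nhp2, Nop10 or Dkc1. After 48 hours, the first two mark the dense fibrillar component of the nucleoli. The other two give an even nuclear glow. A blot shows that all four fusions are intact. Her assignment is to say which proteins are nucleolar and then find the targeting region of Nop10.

Question 1. Can she conclude that only Gar1 and Nhp2 are nucleolar?

No. All four belong to the nucleolar box H/ACA complex. Her images show which newcomers can join nucleoli that were already there. Dkc1 and Nop10 probably find their positions held by core subunits that are rarely replaced, although this mechanism remains unconfirmed.

Question 2. Would a higher dose or a set of Nop10 truncations be a useful next step?

Neither is promising. More protein is unlikely to help when sites are full, and a truncation cannot reveal loss of targeting when the complete protein shows none.

Question 3. What should she do instead?

She should inject 100–500 pg of each unchanged mRNA into separate two-cell embryos and image the next day, after gastrulation, using the lowest clearly visible dose. After subtracting background, she should divide nucleolar by nucleoplasmic intensity. Dkc1 should now score above one, with Gar1 as the control. Whether Nop10 will is uncertain, so she should truncate it only if its full-length fusion becomes enriched.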